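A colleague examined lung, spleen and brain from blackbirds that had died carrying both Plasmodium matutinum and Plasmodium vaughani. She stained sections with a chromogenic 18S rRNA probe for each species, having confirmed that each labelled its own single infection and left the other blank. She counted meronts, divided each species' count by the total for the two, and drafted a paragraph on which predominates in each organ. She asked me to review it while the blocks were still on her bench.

The percentages need an independent denominator. Probes can pass both of her controls and still miss meronts in a mixed infection, and dividing by their sum then favours whichever species stains more reliably.

I recommended four consecutive sections per block, stained with the matutinum probe, a Plasmodium genus probe, the vaughani probe, and haematoxylin and eosin. Every bird needs the genus section, since losses can appear in one and be absent in the next.

She should count meronts per unit area in matching regions, excluding blood stages, to obtain species densities A and B and genus density G. Repeated genus sections will show the sampling variation. Where A + B agrees with G within it, her percentages can stay. A clear excess calls for checking cross-hybridization or weak genus staining.

Where the sum falls short, she should report 1 − (A + B)/G as unassigned, without sharing it out. The matutinum share then lies between A/G and 1 − B/G, provided the genus probe detects both equally and no third species is present. "Predominates" belongs only where a lower bound clearly exceeds half.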